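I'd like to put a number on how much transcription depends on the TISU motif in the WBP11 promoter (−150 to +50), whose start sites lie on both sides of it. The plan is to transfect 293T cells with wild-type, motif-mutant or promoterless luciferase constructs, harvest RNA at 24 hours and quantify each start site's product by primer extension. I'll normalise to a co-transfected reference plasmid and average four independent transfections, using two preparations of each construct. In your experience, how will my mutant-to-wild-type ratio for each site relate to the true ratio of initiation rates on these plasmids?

Primer extension measures accumulated RNA, so each mutant-to-wild-type ratio approximates the initiation ratio multiplied by the ratio of transcript lifetimes. Extension efficiency largely cancels when the same start site is compared.

If the answer were wrong despite clean controls, the likeliest hidden step would be decay, which neither the reference nor the promoterless plasmid reports. Transcripts starting downstream of TISU are identical between constructs, so their lifetimes cancel. Those starting upstream carry the mutation, and a false twofold drop would require it to halve their lifetime. A few substitutions in the leader of an otherwise identical luciferase message will rarely do that. The credible exception involves TISU's AUG: if it opens a short reading frame, removing it could relieve nonsense-mediated decay. That would tend to raise mutant RNA, understating a transcriptional loss, and the construct sequence will show whether it is possible.

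The measured ratios should therefore approximate the true initiation ratios, most securely at downstream sites and probably at upstream sites too. A ratio of 0.3 would mean roughly 70% of initiation at that site depends on the motif. Similar falls on both sides would support this reading, whereas a change confined to motif-containing transcripts would justify comparing decay rates.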